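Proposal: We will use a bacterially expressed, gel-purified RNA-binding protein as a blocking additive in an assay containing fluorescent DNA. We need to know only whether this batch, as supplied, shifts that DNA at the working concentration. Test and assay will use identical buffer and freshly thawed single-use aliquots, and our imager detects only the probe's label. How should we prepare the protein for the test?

Review: Many would worry about host DNA mimicking a shifted band, but unlabelled DNA is invisible to this imager. The subtler issue is that a purified sample can retain substances that dampen its activity. Bacterial RNA can follow such proteins through gel purification and mask DNA binding, which misleads anyone who takes an absent shift as a property of the protein itself.

You are asking about the batch as it will be used. Any RNA present in the test will be equally present in the assay, so even a masked result answers your question correctly. Removing it would mean testing a different reagent.

Simply thaw an aliquot, mix it with probe at the working concentration, and run it beside probe alone. Report the outcome as applying to this batch under those conditions.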